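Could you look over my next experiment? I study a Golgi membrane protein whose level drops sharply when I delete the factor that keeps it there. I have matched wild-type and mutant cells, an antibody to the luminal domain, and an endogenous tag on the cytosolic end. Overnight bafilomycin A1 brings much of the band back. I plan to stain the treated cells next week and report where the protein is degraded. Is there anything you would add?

I would change the central experiment. Bafilomycin raises the pH of the Golgi as well as lysosomes, and overnight exposure seems able to stop proteins from leaving it. You could see a bright Golgi even though your protein normally dies in lysosomes. Your recovered band fits either failed delivery or failed digestion.

1. Set up four cultures without bafilomycin. Leave one wild-type and one mutant culture alone, and give the other pair E64d, leupeptin and pepstatin A for 24 hours before harvest. This comparison matters most, since protein consumed on arrival may barely register.

2. Collect their lysosomes. Beginning two days before harvest, give a 24-hour pulse of dextran-coated magnetite and a 24-hour chase. Break the cells without detergent, remove nuclei, and use a magnetic column. Test the captured material for Golgi and endoplasmic reticulum markers.

3. Probe these fractions and untreated lysates for the cytosolic tag. Take long exposures and leave the membrane untrimmed, because digestion can erase your luminal epitope while sparing a short stub.

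4. Express precursor, mature and fragment bands relative to a lysosomal membrane protein. More protein plus fragments in the mutant supports delivery. If the untreated mutant has less, search for fragments anyway and ask whether inhibitors raise its signal.

5. Stain all four cultures alongside a lysosomal marker. Include cells lacking your protein, since nonspecific dots can cluster at the Golgi.

6. Keep bafilomycin as supporting evidence. Calculate the Golgi and lysosomal shares of whole-cell fluorescence separately, and use them to interpret any decline in fragments.

7. If your protein undergoes cleavage, repeat the isolation with its processing protease inhibited to learn whether delivery depends on that cut.

The Golgi block has been deduced from localization without transport measurements, and its strength varies, so step 6 is your own check. Protease inhibitors also fail to expose cargo in some lines, so a negative result cannot rule lysosomes out.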